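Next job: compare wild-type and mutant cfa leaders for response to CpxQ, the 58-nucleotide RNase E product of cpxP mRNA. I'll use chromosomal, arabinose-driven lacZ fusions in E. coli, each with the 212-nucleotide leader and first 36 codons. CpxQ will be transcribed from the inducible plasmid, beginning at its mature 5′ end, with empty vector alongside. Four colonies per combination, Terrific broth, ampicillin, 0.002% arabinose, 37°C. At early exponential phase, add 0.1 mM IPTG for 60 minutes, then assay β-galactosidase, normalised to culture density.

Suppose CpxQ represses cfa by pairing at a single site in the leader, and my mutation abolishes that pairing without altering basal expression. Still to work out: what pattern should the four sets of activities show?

CpxQ transcribed from its mature 5′ end will start with a triphosphate, whereas the native cleavage product carries a monophosphate, which can stimulate RNase E. This could alter its stability or the strength of repression. However, the pairing sequence and Hfq-binding terminator are unchanged, the RNA is overexpressed, and both fusions receive the same version. The end chemistry would have to abolish activity to erase the contrast, which is unlikely, and it cannot restore pairing to the mutant. The prediction needs no adjustment.

The expected pattern is three similar activities and one low one. The wild-type leader with empty vector sets the baseline, and the wild-type leader with CpxQ falls below it. The mutant leader gives baseline activity with either empty vector or CpxQ.

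β-galactosidase made before IPTG addition is stable and is diluted only by growth, so expect a partial drop after 60 minutes. Report the CpxQ-to-vector ratio for each leader, with variation across the four colonies. It should be below 1 for the wild type and about 1 for the mutant.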